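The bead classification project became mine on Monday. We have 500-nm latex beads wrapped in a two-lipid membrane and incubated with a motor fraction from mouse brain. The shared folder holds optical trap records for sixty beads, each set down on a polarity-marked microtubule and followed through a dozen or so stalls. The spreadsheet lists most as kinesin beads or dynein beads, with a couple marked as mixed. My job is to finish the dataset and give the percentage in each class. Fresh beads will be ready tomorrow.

Each bead was set down once, so I have one trial per bead. Less than a tenth of its surface can reach the microtubule, and a dozen matching stalls may all come from that patch. I will relabel the old entries as direction during one placement, because many could carry both motors.

Would diffusion bring the others around? I cannot rely on it. A motor crosses the patch in around ten milliseconds but needs hundreds to bind, and engaged motors probably hinder rotation. That explanation is uncertain, but I can test directly for reversals.

1. I will hold a bead on a marked microtubule, allow about 45 seconds for activity, and record several stalls.
2. I will lift it clear of both microtubule and coverslip.
3. I will cut the trap briefly, watching the bead while it tumbles.
4. I will recapture it and record on the same microtubule.
5. I will repeat, stopping at "both" once it has stalled clearly each way.

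The count that matters is n, the number of active placements. I can initially estimate p, the chance that a mixed bead goes plus-ward, from the one-way first placements. If all beads are mixed, a fraction 2p(1−p) should reverse on one retest, whereas separate populations should give none. The chance of overlooking a motor is pⁿ + (1−p)ⁿ, so getting under 5% takes six placements at p = 0.5 and fourteen at p = 0.2. This extrapolates beyond a single retest and assumes similar beads and independent placements, so I will measure our own reversal rate. Diameter stays fixed, since larger beads can reverse spontaneously more often.

As a check, I will inhibit dynein with ciliobrevin. If kinesin was hidden, motion should turn plus-ward without the motile fraction falling. Kinesin tail peptide may lock beads onto the microtubule, so I will tug any arrested bead with the trap. A stuck bead cannot show that the opposing motor is missing.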